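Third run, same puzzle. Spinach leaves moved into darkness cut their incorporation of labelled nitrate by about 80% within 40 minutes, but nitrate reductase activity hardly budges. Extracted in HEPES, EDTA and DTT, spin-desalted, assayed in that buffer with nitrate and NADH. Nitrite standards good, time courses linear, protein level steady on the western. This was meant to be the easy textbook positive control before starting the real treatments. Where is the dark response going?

The EDTA is almost certainly erasing it. In darkness, spinach nitrate reductase is phosphorylated and then inhibited by binding 14-3-3 proteins. That inhibition needs free magnesium or another divalent cation, so in EDTA you measure total activity regardless of phosphorylation. Your steady western fits, as the rapid response needs no loss of protein.

For the fourth run:

1. Harvest leaves after two to three hours of light, and others after a further 40 minutes of darkness. Freeze them in liquid nitrogen under their treatment conditions, since the state changes within minutes.
2. Extract cold in 50 mM HEPES-KOH, pH 7.5, with 10 mM magnesium chloride, 1 to 5 mM DTT, 10 µM FAD and protease inhibitors, omitting EDTA. Add a phosphatase inhibitor, such as 50 µM cantharidin, to preserve the phosphorylation.
3. Desalt into the same magnesium buffer and assay immediately.
4. Split each extract between an assay containing 10 mM magnesium and one containing EDTA in clear excess over any carried-over magnesium, for example 15 mM. Use 5 to 10 mM nitrate and 0.2 mM NADH for three to five minutes at 25°C.
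5. Stop with zinc acetate and oxidise leftover NADH with phenazine methosulfate, since it interferes with nitrite colour development. Make standards in both buffers.

Express activity in magnesium as a percentage of activity in EDTA. Expect roughly 50 to 80% in the light and 10 to 40% in darkness, with the EDTA activity changing little. That comparison both tests the explanation and gives you your positive control.

If both ratios stay high, suspect dephosphorylation during handling, and try a fresh crude extract within a few minutes of grinding. If both are low, give the control leaves brighter light and avoid shading them at harvest. The enzyme's drop may fall short of 80%, because darkness also limits the reductant and carbon needed to incorporate the label.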